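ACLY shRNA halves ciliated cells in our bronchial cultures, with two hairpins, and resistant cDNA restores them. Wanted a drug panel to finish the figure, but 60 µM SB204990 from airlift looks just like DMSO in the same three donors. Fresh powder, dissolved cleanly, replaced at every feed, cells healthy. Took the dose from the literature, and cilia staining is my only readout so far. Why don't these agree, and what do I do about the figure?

My best bet is that the drug isn't inhibiting ACLY enough in your cultures. Two hairpins plus rescue is strong evidence, and ACLY supplies acetyl-CoA for histone acetylation, which ciliation can depend on. Nothing yet shows that the borrowed dose works here.

1. Exposure may be inadequate. SB204990 is a prodrug, and poor activation, efflux or albumin binding could limit it. Try 30, 60 and 100 µM alongside the unrelated inhibitor BMS-303141 at 5 to 20 µM, watching for toxicity. BMS-303141 can reduce ciliation, but responses to ACLY inhibitors vary in airway cultures, so confirm inhibition before accepting a null with either drug.
2. Treatment may start too late. If your hairpins act during expansion, they cover a window the drug misses. Add an arm treated from seeding.
3. Acetate may bypass partial inhibition through ACSS2. Check your medium, and try an ACSS2 inhibitor with and without SB204990.

Before another differentiation, treat spare inserts for 24 hours and measure labelled glucose incorporation into lipids, using knockdown as the benchmark. An H3K27ac blot is easier, but only informative if knockdown lowers it. No change with drug points to exposure, while suppression matching knockdown points to timing.

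If matched inhibition and timing still spare cilia, test rescue with catalytically dead ACLY, which asks directly whether enzyme activity matters.

Build the figure around the knockdown and rescue. Report the drug result in the supplement, stating that target engagement was unconfirmed.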